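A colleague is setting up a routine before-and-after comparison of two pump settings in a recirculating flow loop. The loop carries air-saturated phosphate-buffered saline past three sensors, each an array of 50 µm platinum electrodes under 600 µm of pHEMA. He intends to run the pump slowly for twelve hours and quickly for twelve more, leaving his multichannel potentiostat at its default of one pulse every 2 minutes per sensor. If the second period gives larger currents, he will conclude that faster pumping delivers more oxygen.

This design will favour the second setting even if the pump makes no difference. In air-saturated buffer, pulsing these sensors every 2 minutes makes their signal grow by roughly two thirds over a day. Because fast pumping comes last, it gets the credit for that growth. Averaging three channels does not help, since all three follow the same schedule.

The change that matters most is to read hourly, which reduces drift in buffer about twentyfold. He gives up little, because each setting lasts twelve hours and the sensors need over half an hour to respond fully anyway.

He should soak the sensors in the saline for at least a day. For each reading, he should apply −0.5 V against Ag/AgCl for 20 seconds and average the final 5 seconds of current. Readings in air-saturated saline before and after the run, under matching conditions, will give the net change in sensitivity.

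My recommendation is to reset all three channels to 60 minutes and compare the pump settings using twelve readings per sensor at each.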